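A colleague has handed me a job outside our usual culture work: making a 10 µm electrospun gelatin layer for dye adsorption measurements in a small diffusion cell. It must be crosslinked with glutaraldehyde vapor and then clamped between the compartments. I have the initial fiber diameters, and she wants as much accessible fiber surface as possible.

Humid vapor could fuse bare fibers and cost me that surface, whereas milder treatment risks their dissolving. I'll deposit the gelatin on about 175 µm of spun polyvinylpyrrolidone (PVP) and crosslink them together, sealed over 25% glutaraldehyde for 90 minutes in a hood. PVP seems to absorb the moisture, slumping into a film while sparing the gelatin. I'll clamp first, then wash the film away thoroughly, since leftover PVP can bind dyes. This application is untested, so I'll check diameters before and after treatment, including on gelatin without backing.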